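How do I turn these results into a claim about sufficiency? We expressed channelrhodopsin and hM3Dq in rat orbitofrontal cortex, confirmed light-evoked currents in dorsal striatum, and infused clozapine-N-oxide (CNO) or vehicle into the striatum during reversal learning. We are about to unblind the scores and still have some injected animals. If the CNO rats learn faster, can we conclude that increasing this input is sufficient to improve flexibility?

Your scores arise through two links: CNO changes transmission, and transmission changes behavior. Your conclusion requires the first link to be positive, which drug-free currents cannot establish. Terminal hM3Dq can be suppressive, by around a third at rat ventromedial prefrontal synapses in basolateral amygdala slices. Faster learning could therefore reflect a weakened input. This effect is thinly documented and reports conflict, so test your own connection.

Use the spare animals to make striatal slices without orbitofrontal cell bodies. Evoke submaximal currents with paired flashes 50 ms apart, obtain five minutes of stable baseline, and wash in 10 μM CNO. Average the last five minutes, then assess 100 × (CNO − baseline)/baseline with a two-sided test. Reduced release is suggested if the first response drops and the second-to-first ratio rises. Confirm that neither changes in channelrhodopsin-only tissue.

An increase supports your interpretation, although slices cannot guarantee the effect in vivo. A decrease or no change leaves it unsupported. You also need locomotion measurements and receptor-free behavioral groups given CNO and vehicle.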